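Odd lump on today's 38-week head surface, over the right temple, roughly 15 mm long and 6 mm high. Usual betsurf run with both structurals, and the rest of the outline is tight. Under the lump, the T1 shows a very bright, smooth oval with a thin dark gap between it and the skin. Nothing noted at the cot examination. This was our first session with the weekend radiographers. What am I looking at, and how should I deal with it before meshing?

That is almost certainly an oil capsule, usually vitamin E or fish oil, taped on to mark the baby's right side. Oil is very bright on T1, and the dark gap is the capsule shell plus any tape or air. Betsurf has taken its outer edge for skin. The weekend team may use one routinely, and it would have come off after the scan.

Ask them whether they placed a marker, and on which side, which also gives you a free check of left-right orientation. Meanwhile, look in all three planes on both scans for an unbroken skin line beneath the oval.

To remove it, I would do the following:

- Mask the capsule in FSLeyes or ITK-SNAP, including its blurred rim and using the dark gap as the inner boundary. Check the mask on the registered T2, where chemical shift may displace the oil slightly.
- Set those voxels to the background air level in copies of both scans, keeping the originals.
- Rerun betsurf with the same settings, first checking that the initial brain mesh does not bulge there too.
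- Overlay the new scalp and skull surfaces on the original T1 and compare with the left temple. They should follow the anatomy to about a voxel, without a residual bump or a crater.

If a bump persists, erase it from the filled scalp mask, following the visible skin, and mesh from that. This is also the quicker route if you only need the scalp. Avoid smoothing the whole surface to flatten it, because that distorts an otherwise good outline.

If nobody used a marker, ask about anything else against the temple, such as mouldable ear protection, which you would remove in the same way. Only if the oval proves to be within or beneath the skin should you hold off editing and have a radiologist look.

Record the edit, and ask that future markers go on the outside of the ear protection, well clear of the skin.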